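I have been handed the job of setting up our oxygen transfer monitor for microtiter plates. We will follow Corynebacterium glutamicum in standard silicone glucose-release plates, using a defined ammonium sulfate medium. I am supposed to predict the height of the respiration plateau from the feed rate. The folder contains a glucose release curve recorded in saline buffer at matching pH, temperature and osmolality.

These plateaus arise because cells respire glucose as fast as the matrix supplies it. That supply depends on the liquid above it. Ammonium lowers measurable delivery until, from about 20 mM upward, roughly half remains, so the saline curve promises double. Ammonia may react with the embedded glucose, and I cannot assume cells use the products.

I will therefore assay cell-free wells containing our real medium, correct for evaporation, and fit the linear region with an intercept. If we adopt the high-release silicone, which largely ignores ammonium, pH and osmolality, I will recalibrate.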